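When does a missing signal mean that nothing is there? Some amyloid dyes reveal plaques in one hereditary prion disease but fail on the plaque cores of another, possibly because the protein packs differently. Real deposits stay dark.

Contaminant filters for subsurface DNA surveys can also stay silent. Compiled largely from bacterial work, they let archaea introduced during handling pass as native life. Both tools cover fewer forms than their users assume.

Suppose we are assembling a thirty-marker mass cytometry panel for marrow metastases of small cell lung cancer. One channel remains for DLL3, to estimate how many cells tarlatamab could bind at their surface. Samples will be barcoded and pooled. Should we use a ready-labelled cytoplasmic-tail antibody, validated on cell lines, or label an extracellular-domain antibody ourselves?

A lone channel must capture every relevant form, since anything unrecognised counts as zero. The tail antibody, like the dye or filter, is proven only on familiar material. DLL3 with another tail would be the dark core or unflagged archaeon, lowering our estimate.

In circulating tumor cells, altered splicing seemingly can erase tail staining without preventing a tarlatamab response, and cell lines offer no warning. Evidence is limited, and marrow needs its own check. Label and validate the extracellular antibody, preferably one sharing the drug's site. Describe any tail-only negative as "cytoplasmic epitope not detected" until extracellular staining and sequencing of the tail-encoding RNA have been done.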